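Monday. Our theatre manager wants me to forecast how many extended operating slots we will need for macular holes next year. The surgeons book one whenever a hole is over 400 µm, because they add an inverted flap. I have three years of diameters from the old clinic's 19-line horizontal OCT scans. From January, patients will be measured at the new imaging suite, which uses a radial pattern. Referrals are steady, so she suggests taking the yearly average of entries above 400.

The old diameters all came from horizontal lines, whereas next year's bookings will follow radial ones. Radial sizing finds the meridian where a hole is widest and takes the narrowest gap there. Horizontal lines usually miss that meridian, since oval holes can point anywhere. A straight count would therefore leave us short of long slots even if the patients were identical.

I'll preserve the raw column and create another with 45 to 50 µm added, leaving alone any hole documented as round. Then I'll count entries above 400 in each column and divide by three. The holes recorded at about 360 to 400 µm matter most, because they are more likely than not to be booked as large under the new arrangement.

The adjusted count will be my planning figure, with the raw count shown as an approximate floor. Individual eyes can depart from that allowance by 60 µm or more, and its evidence base is narrow. I'll ask for early patients to be scanned both ways, calculate our mean difference, see whether it depends on size, and update the forecast.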